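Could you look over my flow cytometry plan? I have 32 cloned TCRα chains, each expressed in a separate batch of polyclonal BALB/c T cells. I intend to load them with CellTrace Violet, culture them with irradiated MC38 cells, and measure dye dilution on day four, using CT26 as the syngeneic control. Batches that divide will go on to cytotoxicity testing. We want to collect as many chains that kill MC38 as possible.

Add parallel wells with irradiated C57BL/6 splenocytes, which share MC38's haplotype, and BALB/c splenocytes as their control. Dye dilution reports division, and T cells can kill tumor cells without dividing. Your plan might miss about half the killers, although that estimate is tentative and sensitive flow measurements may lose fewer.

Advance any batch that exceeds its own backgrounds and untransduced and vector-only cells with either stimulator. Then keep those that kill MC38 above control levels while sparing CT26. Include a few batches that never divided, to see what still escapes you.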